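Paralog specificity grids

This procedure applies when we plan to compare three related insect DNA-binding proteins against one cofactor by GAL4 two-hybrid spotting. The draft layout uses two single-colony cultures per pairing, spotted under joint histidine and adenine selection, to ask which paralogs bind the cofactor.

Two blank spots could suggest false specificity, since some true partners activate only 5–20% of colonies.

1. Spot about 100 colonies of a negative pairing separately, because pooling hides the responding fraction.
2. Spot equal numbers of both empty-vector controls to measure background.
3. Compare counts by Fisher's exact test, expanding borderline samples, because small excesses arise by chance.
4. If a minority exceeds background, first try counting responders among 50–100 colonies per pairing, since its relatives may also respond rarely.

Claim no specificity from duplicates alone.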